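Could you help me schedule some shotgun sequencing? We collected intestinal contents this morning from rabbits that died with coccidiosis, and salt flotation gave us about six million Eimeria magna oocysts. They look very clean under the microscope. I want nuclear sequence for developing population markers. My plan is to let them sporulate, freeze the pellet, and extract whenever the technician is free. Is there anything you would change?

Most of the DNA in newly cleaned oocyst preparations can be foreign, however good they look, leaving almost no parasite reads. Weeks of storage can improve nuclear depth by well over tenfold, probably as host and bacterial DNA breaks down. Most of that benefit arrives long after sporulation, so freezing when you propose would probably preserve the contamination.

1. Suspend the oocysts today in 2% potassium dichromate and agitate at about 21°C.
2. Check sporulation on day three, then continue incubating to about week five. Organellar reads should remain a minor share.
3. Extract a small aliquot weekly and measure parasite nuclear copies per nanogram by qPCR. The schedule rests on limited experience with E. tenella, so let the plateau decide for your species.
4. Wash away the dichromate, preferably bleach, and extract after breaking with 0.5 mm glass beads. Try three 30-second bursts first.
5. Run a shallow pilot, then calculate depth as reads × trimmed length × parasite nuclear fraction ÷ your species' estimated genome size.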